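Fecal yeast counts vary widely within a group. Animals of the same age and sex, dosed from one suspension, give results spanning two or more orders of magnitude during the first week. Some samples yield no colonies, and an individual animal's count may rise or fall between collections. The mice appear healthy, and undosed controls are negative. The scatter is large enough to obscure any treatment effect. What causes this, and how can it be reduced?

The likeliest cause is uneven colonization resistance. Gut bacteria in conventional mice usually suppress yeasts such as Candida albicans, so some animals clear the inoculum while others retain it. Early counts also mix transit with growth, and coprophagy can turn a negative mouse positive again.

The usual remedy is antibiotics in the drinking water, such as penicillin at 1,500 U/mL plus streptomycin at 2 mg/mL, started three or four days before a gavage of about 10⁷ cells and continued throughout. If you already use them, check intake and replace the water every two or three days. If you need intact flora, use a persistent isolate such as C. albicans 529L, or dose repeatedly for a transient yeast such as Saccharomyces. If your yeast is C. glabrata, one gavage of 10⁸ cells can give three weeks of low carriage in untreated C57BL/6J mice, but it is often cleared, so check for a plateau in a pilot, plating stool suspensions undiluted.

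Sampling is the next suspect. Collect two or three fresh pellets at a fixed hour, weigh them, disperse them fully and plate promptly. Yeast also settles quickly, so remix the inoculum before each gavage.

To separate these, process two pellets per mouse independently and plate each in duplicate. Disagreement within a mouse points to sampling or plating, while consistent differences between mice point to colonization or dosing.

Let counts stabilize for seven to ten days, then randomize by baseline burden, with several cages per treatment. Analyze log counts allowing for cage, record blank plates as below the detection limit, and report the fraction of mice still positive.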